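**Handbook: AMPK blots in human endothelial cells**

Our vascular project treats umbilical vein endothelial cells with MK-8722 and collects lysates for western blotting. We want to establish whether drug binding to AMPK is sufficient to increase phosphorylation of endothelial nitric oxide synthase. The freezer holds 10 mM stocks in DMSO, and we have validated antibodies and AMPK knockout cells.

The customary design uses 10 µM to ensure activation and a knockout to show specificity. However, that dose can impair mitochondria and activate AMPK through rising AMP. The knockout removes both routes, so it cannot tell them apart.

1. Titrate from 0.1 to 10 µM in your experimental medium for your intended exposure time. Do not rely on purified-enzyme EC50 values, which can vary a hundredfold or more between assays.
2. Include vehicle and phenformin, so that you can recognise both baseline and energy stress.
3. Blot for phospho-ACC, phospho-raptor and AMPK phospho-Thr172. The substrates reveal allosteric activation even when Thr172 does not move.
4. **Select the lowest dose giving strong substrate phosphorylation with Thr172 near baseline.** This choice matters most, because higher doses add little ACC signal while bringing in AMP-driven activation.
5. If titration is impossible, use about 1 µM. Dilute the 10 mM stock tenfold in DMSO, then 1:1,000 into medium, giving 0.1% DMSO. Do not go tenfold higher to allow for unmeasured serum binding, since you may overshoot.
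6. Investigate any Thr172 rise, which could reflect either stress or protection from phosphatases. Compare cells expressing wild-type γ1 with cells expressing AMP-insensitive R299G. Direct effects should survive in the mutant, whereas AMP-driven effects shrink.
7. Alternatively, measure oxygen consumption or energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK can buffer ATP and conceal mild stress. Viability is no substitute, because cells can survive with impaired respiration.
8. Repeat the titration when serum, duration, cell state or compound changes. The suggested window rests on brief exposures in a few cell types, with sparse respiration data, and other activators have their own limits.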